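When you co-immunoprecipitate a DEAD-box helicase's transient partners, a borrowed trapping mutation can lose the protein you want. The motif II glutamate-to-glutamine (E→Q) change traps the helicase Vasa with its Argonaute partner Siwi, but makes DDX43 recover less of its partner Ago3 than wild type does. The DDX43 mutant barely hydrolyzes ATP and clamps RNA when ATP is present, so it misleadingly looks like a good trap. With the wild-type proteins, replacing magnesium with EDTA at lysis improves recovery of both complexes.

**What should I do first?**

Start with wild-type bait. Lyse in 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. Add no magnesium or ATP. Bind for one hour at 4°C and wash three times in the same buffer.

**Why does EDTA help?**

Removing magnesium may stall the helicase on its partner by blocking ATP hydrolysis. Alternatively, EDTA may protect an RNA that links the proteins. Extra hits could merely share an RNA with your bait, so test purified proteins before claiming direct binding.

**Why also test added nucleotide?**

In ATP-depleted human nuclear extracts, the helicases UAP56 and URH49 recover their partner ALYREF only with added nucleotide, yet ATP displaces several other URH49 partners. Effects on RNA binding also vary. Wild-type DDX43 releases RNA when given ATP, whereas purified eIF4A–eIF4G holds RNA far longer with ATP, as does eIF4AIII–MLN51 with the nonhydrolyzable analog AMP-PNP.

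**How do I choose a buffer for a new complex?**

Split one batch of cells among 1 mM EDTA, 5 mM magnesium acetate, and magnesium plus ATP or AMP-PNP, each with an IgG or tag-only control. Blot for your suspected partner and use the buffer giving most signal above background per recovered bait. Recovering nothing does not exclude an interaction. This comparison selects a buffer without showing why it works.

**How far does this hold?**

The EDTA benefit is established for Vasa–Siwi and DDX43–Ago3 in one silkworm cell line. Recovery may improve for other complexes. The E→Q loss is established for DDX43–Ago3 without added ATP.

**When is the usual approach right?**

Use E→Q when it is already validated for your complex. Keep magnesium for activity assays and complexes that need it, such as ribosomes, and add nucleotide too for partners like ALYREF. Otherwise, start with wild type in EDTA. For discovery, analyze conditions with and without nucleotide rather than choosing one winner.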